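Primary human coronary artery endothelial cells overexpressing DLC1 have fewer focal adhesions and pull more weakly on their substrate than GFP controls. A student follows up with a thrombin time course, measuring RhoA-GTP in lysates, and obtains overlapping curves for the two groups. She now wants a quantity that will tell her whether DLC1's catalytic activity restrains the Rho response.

Reading those curves as "no inhibition" would confuse a sum with its parts. If the basal membrane holds a fraction p of resting active Rho, the total fractional rise is pb + (1 − p)e, where b and e are the fractional rises there and elsewhere. Abolishing b removes only pb, which can disappear into blot noise.

To recover the basal response, first make activity visible. The fluorescent sensor dT-2xrGBD binds endogenous Rho-GTP and accumulates where it forms. Relocation leaves whole-cell fluorescence unchanged, so next restrict excitation to the basal plane with total internal reflection fluorescence microscopy.

Mean footprint intensity minus background is then approximately F(t) = c × s(t), where c reflects expression and optics, and s is the share of sensor near the glass. Dividing by the prestimulus mean, F0, cancels c, provided focus, angle and attachment hold steady. It also erases resting differences, which need separate evidence.

She should therefore sample every 10 seconds, establish F0 over 3 minutes, add thrombin and compare F(2 minutes)/F0 across at least three independent experiments. Values near one for DLC1, but higher for both GFP and inactive DLC1-R677E, indicate GAP-dependent basal inhibition.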